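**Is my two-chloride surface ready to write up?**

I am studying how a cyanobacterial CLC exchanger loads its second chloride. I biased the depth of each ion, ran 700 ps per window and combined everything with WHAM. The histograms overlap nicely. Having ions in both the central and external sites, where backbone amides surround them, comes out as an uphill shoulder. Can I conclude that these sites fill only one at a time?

Not yet. One of those amides belongs to a conserved phenylalanine, F357 in CLC-ec1. Although its ring never touches chloride, its χ1 influences the coordinating backbone. Infrequent flips leave short windows with arbitrary rotamer proportions, which can turn a minimum into a shoulder. Positional overlap cannot detect that.

1. Plot each lining residue's torsions by window, looking for rare jumps or dependence on occupancy.
2. Most importantly, redo the surface once per suspect rotamer, using one dihedral restraint throughout, just strong enough to stop flips. For this phenylalanine, try −160° and −70°. Ion windows 0.5 Å apart at 20 kcal/mol/Å² are reasonable. Run WHAM on each set alone.
3. Profile the torsion with the sites empty, singly filled and doubly filled, using 10° steps at 20 kcal/mol/rad², stiffer if barriers go unsampled. Start from both rotamers, and extend runs that disagree.
4. Confirm that an occupancy stabilized by one rotamer also favors it.

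Label each surface by rotamer, since their zeros are unrelated. Support for this effect comes mainly from limited simulations, so let your own traces identify the torsion.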